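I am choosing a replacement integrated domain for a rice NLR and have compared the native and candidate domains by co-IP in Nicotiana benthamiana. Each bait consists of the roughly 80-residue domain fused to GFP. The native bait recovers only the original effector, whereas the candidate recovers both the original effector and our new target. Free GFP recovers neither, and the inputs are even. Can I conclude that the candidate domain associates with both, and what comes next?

The usual approach is to credit a co-IP band to the domain you changed. Its flaw appears when the bait is a full-length chimeric NLR, because the original effector can come down through the retained parts of the receptor without binding the replacement or activating anything. That design needs a domain-deleted receptor for comparison.

Your baits, however, contain only the domain and GFP. There is no remaining receptor in them to hold the effector, and deleting the domain would leave free GFP, which you have already tested. The ordinary reading is right: your candidate associates with both effectors in leaf extracts. Carry on as you normally would.

1. Repeat the co-IP with independent infiltrations, keeping the native domain, the candidate and free GFP side by side against each effector. Include an unrelated effector to check for general stickiness.

2. Blot the inputs and recovered baits each time. Confirm that the fusions are intact and the effectors accumulate similarly. If one becomes much more abundant, lower the density of its Agrobacterium culture.

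3. Use the same lysis buffer, washes and exposure for every sample, and treat band intensity as qualitative.

4. Purify the candidate domain and test each effector by analytical gel filtration or calorimetry. This tells you whether binding is direct, since a plant protein can bridge partners in any co-IP. Calorimetry can also give you affinities to compare.

5. Choose according to your goal. A domain that binds both effectors is a reasonable starting point for broader recognition. If you want a response to the new target alone, consider screening more candidates.

For now, report that the candidate domain associates with both effectors. Whether a receptor carrying it responds to them is a later question, answered by cell death assays with the helper NLR.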